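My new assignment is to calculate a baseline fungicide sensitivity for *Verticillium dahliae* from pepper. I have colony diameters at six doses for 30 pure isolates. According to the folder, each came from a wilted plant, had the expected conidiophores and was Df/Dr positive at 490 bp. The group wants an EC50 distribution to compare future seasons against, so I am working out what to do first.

This baseline could be blending species. *Gibellulopsis nigrescens* can pass every check in that folder: host, appearance and band. Even *V. isaacii* and *V. longisporum* A1/D1 can be Df/Dr positive. I could mistake differences between fungi for variation in sensitivity.

So I need ITS1/ITS4 sequences from all 30, however convincing their bands, analysed in a tree alongside verified *Verticillium* and *G. nigrescens* strains. I will pool EC50 values only from the *V. dahliae* cluster, after removing any *V. longisporum* with A1f/A1r and a working positive control.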